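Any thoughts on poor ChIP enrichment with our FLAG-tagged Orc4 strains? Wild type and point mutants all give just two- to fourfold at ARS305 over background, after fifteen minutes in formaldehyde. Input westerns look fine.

Since wild type is equally poor, I'd suspect the shared IP conditions or tag. Input westerns show that Orc4 is present, but not that you can capture it after crosslinking.

First calculate percent input at ARS305 and a distant non-origin site, alongside an untagged strain. High recovery at both means background, while low recovery means poor capture or crosslinking. Blot the unbound fraction too, after reversing crosslinks.

- Poor FLAG capture is my first bet, because the lysine-containing epitope reacts with formaldehyde. If Orc4 stays unbound, compare 5, 10 and 20 minutes in fresh 1% formaldehyde, using about 5 µg M2 antibody per IP. Keep DTT out and SDS at or below 0.1%.
- High background often comes from beads or long fragments. Use BSA-blocked magnetic beads, add 500 mM NaCl and LiCl washes, and shear to 200 to 500 bp.
- If Orc4 is captured without origin DNA, crosslinking may be insufficient. Try 30 minutes, and check that origin chromatin isn't being discarded in the pellet after sonication.

Also make sure your amplicon lies within about 100 bp of the ACS, and include ARS1 or ARS607 as a second positive.

Optimize on wild type alone, aiming for roughly tenfold before comparing mutants. If FLAG stays weak, try an anti-ORC antibody on the same chromatin. If that works, switch to it or retag with V5.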